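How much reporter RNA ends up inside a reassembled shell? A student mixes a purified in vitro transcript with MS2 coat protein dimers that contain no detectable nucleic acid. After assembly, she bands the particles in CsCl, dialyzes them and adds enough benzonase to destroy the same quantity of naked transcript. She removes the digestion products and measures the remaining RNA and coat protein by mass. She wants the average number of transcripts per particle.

Most people would first divide moles of protected RNA by moles of shells, and here that is correct.

In general, RNA recovered from a band is the sum of what the shells protect and what other material brings along. When particles are purified from lysate, cellular complexes can contribute heavily to that sum, and the same gradient position from capsid-free cells must be measured. This student began with protein free of nucleic acid and a single purified transcript. The cellular term is therefore absent, and her digestion removes free transcript.

The calculation follows directly. Moles of transcript equal RNA mass divided by the transcript's molar mass. A standard MS2 coat protein shell has 180 subunits, so moles of shells equal protein mass divided by 180 times the monomer's molar mass. Combining these gives:

Transcripts per shell = 180 × (RNA mass / protein mass) × (monomer molar mass / transcript molar mass).

She should use masses from equal sample volumes and report the result as an average in full-length transcript equivalents.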